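Dear colleague,

A reference condition with activity of its own can conceal what a treatment does. Pharmacologists may use a decayed nitric oxide donor, S-nitrosocysteine, as a blank on brain sections. Yet stock aged in light and air can almost silence receptor responses, probably through breakdown products, leaving little against which to see inhibition by fresh donor. Now to your proposal.

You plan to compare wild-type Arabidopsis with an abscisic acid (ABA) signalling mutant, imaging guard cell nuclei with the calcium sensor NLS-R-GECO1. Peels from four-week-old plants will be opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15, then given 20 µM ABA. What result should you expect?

Your reference is also only assumed to be idle, and whatever it provokes gets discounted from the response. Here the opening buffer is your aged stock. Expect irregular peaks before ABA arrives, a raised baseline and shrunken normalized amplitudes. A mutant that responds weakly to ABA can still fluctuate normally in this buffer, so your genotypes may look alike.

Just 20 µM CaCl₂ drives these nuclear fluctuations, even with 50 mM KCl. Open the stomata in full buffer for three hours in light, then record a five-minute baseline in the same buffer without added CaCl₂. You need no chelator. Deliver the ABA in that solution too, since restoring calcium would add a second stimulus.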